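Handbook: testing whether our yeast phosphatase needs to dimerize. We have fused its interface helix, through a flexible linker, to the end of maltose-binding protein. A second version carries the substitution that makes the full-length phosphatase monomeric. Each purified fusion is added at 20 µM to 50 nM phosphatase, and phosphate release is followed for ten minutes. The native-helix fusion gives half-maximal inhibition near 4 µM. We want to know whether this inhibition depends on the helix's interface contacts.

Use the point mutant as the negative control, as you would in any competition assay.

1. Check which molecule carries the helix. Point mutants become doubtful controls when the motif is fused to the very protein it binds. The linker can then hold it beside an intact site at millimolar effective concentration, where even a badly weakened motif may inhibit fully, and a scrambled tail is safer. Our helix is on a separate carrier, so the phosphatase sees only the 20 µM we add.

2. Estimate the expected separation, because this tells you whether the dose is sensible. For a simple inhibition curve, the remaining activity is about 1/(1 + C/K), where C is the competitor concentration and K is its half-inhibitory concentration in this assay. The native fusion should leave about a sixth of the activity. If the substitution weakens binding a hundredfold, the mutant should leave about 95%. That factor is only an illustration, and the assay will show whether the real loss is enough.

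3. Prepare replicate reactions with buffer, carrier alone, native fusion and mutant fusion. Match the added protein concentrations, buffer and preincubation time so that differences can be assigned to the helix. The carrier reaction reveals any effect of maltose-binding protein itself.

4. Measure initial rates, subtracting a blank without enzyme for each preparation. Phosphate carried over from purification could otherwise hide inhibition.

5. Read the comparison in the ordinary way. If the native fusion inhibits while the mutant and carrier match buffer, inhibition depends on the substituted residue, which supports binding through the interface. There is no need to build a scramble.

6. Report the concentrations with the result, since a mutant that is inert at this dose may compete at a much higher one. Measure oligomeric state separately if you want to claim that the dimer has come apart.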